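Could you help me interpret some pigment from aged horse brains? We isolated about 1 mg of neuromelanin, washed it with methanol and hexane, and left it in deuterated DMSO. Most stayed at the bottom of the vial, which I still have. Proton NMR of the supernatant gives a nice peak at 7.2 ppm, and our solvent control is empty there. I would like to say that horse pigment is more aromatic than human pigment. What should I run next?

First test whether that peak washes out. Only around 5% of human pigment dissolves, so loosely held compounds look prominent, and your control cannot reveal them. Horse pigment may differ, so check directly.

Extract your leftover solid three more times, stirring very slowly for 48 hours in 0.7 mL of fresh DMSO-d6, without sonication. Measure each clear supernatant identically, using water suppression and roughly 8,000 scans. Then run DOSY. Assign only peaks that persist and diffuse no faster than the dolichol signal at 5.1 ppm. In human material, the 7.2 ppm peak washes away.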